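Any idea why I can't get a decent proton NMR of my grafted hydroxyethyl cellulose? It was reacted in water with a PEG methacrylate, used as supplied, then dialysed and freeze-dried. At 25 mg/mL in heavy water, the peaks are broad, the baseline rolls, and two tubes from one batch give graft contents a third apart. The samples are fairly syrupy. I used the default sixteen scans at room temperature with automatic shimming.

Your solutions are probably too viscous, and may contain microgel, since PEG methacrylates often carry crosslinking dimethacrylate. Broad peaks on a rolling baseline then integrate inconsistently.

1. Dissolve 5 to 8 mg/mL overnight and run at 60 to 70 °C, shimming after ten minutes' equilibration.
2. Collect 128 scans with a 10 second delay, correct the baseline and use identical integration limits. The main PEG and hydroxyethyl signals overlap, so run ungrafted material for comparison.
3. If peaks stay broad, try a 0.45 µm filter. Clogging, when the starting polymer passes, suggests microgel, which NMR undercounts. Remake using low-diester monomer, greater dilution and lower conversion.

To salvage this batch's measurement, shorten the backbone with cellulase, freeze-dry the whole digest and rerun it, although crosslinked grafts may still read low.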